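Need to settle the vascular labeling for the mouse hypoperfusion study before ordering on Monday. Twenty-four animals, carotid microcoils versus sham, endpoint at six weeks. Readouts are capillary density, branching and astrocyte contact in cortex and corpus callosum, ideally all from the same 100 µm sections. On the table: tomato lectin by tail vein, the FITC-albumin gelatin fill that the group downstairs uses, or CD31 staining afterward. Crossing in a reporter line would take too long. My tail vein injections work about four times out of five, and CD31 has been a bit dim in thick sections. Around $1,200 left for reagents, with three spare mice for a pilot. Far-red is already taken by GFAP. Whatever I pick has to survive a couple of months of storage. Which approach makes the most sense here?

I'd use the FITC-albumin gelatin fill, provided GFAP staining holds up in your pilot. It labels evenly through 100 µm, avoids losing about five animals to failed injections, and leaves far-red for GFAP.

1. Borrow the downstairs protocol, typically 2% gelatin with 0.1 to 1% FITC-albumin near 40 °C. Ice the mouse head down for 15 minutes, then postfix overnight.
2. Fill two spares, fix the third conventionally, and compare GFAP. The gelatin protocol can make it patchy, possibly through warm fixative, lowering apparent contact. Check callosal filling against podocalyxin in red. Both reagents should fit your budget, but price the full cohort.
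3. Store sections dark in cryoprotectant at −20 °C, and avoid heat retrieval.

The fill shows patent lumens, so keep podocalyxin to distinguish unfilled vessels from lost ones. If filling or GFAP is patchy, use podocalyxin alone with conventional fixation, or pilot a cold fluorescent dextran-acrylamide cast. Lectin can miss many vessels, so choose it only if perfusion in life is the question. Report contact as GFAP apposition, since GFAP misses many endfeet.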